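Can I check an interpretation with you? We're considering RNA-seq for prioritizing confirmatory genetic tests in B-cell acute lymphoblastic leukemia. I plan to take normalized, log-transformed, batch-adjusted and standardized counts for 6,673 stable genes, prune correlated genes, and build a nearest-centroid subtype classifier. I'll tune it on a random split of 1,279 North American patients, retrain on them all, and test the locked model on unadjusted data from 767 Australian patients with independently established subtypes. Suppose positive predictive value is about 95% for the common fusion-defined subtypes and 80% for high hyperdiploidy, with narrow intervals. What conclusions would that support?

Let's start with what the Australian test measures. We lock the model, apply it to different patients, and compare its calls with independently established subtypes. Any optimism from gene selection, tuning or batch adjustment within the North American data cannot inflate that result, provided the Australian labels played no part in those steps.

We might worry about training on adjusted data and testing on unadjusted data. A laboratory shift could move samples toward the wrong centroid. But with the same normalization and the stored training scale applied, that damage is already included in the observed performance. It also resembles practice, where a new patient arrives without a cohort to adjust against.

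Could the subtype figures be an artifact of choosing nearest centroids? Another algorithm might move them, especially for a heterogeneous group that one centroid describes poorly. However, an algorithm cannot manufacture 95% correct calls in independent patients unless the expression data carry the information. The ordering also makes biological sense: fusions drive distinctive transcriptional programs, while hyperdiploidy produces modest dosage changes across varying chromosomes. Algorithm choice would matter only if we claimed that 80% was the best RNA-seq could do.

Then we ask what predictive value leaves out. It tells us how often a positive call is right, so it depends on subtype prevalence and does not tell us how many cases we miss. That matters for ruling subtypes out, but much less for choosing which test to run first in a similar population.

We can therefore conclude that the classifier transfers to an independent cohort and is useful for prioritizing confirmatory tests for these subtypes. About 19 in 20 common fusion calls should be confirmed by targeted FISH or RT-PCR, and about four in five high hyperdiploidy calls by karyotyping or SNP array. We would report sensitivity alongside these figures, continue the broader workup when a call is not confirmed, and assess rare subtypes separately.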